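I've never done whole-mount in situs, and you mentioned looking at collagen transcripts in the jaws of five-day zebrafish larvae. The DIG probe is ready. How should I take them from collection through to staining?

Use the standard Thisse chromogenic protocol, with bleaching and longer digestion for these older larvae. Allow three days from rehydration, with about 15 larvae per tube, and work RNase-free through hybridisation.

- Euthanise in tricaine and fix overnight in 4% paraformaldehyde at 4°C. Wash in PBST (PBS with 0.1% Tween-20).
- Bleach in 3% hydrogen peroxide with 0.5% KOH, lids open, until the pigment clears, usually 30 to 60 minutes. Wash, grade into methanol and leave at -20°C at least overnight.
- Rehydrate into PBST and digest with 10 µg/mL proteinase K at room temperature. Compare 30, 45 and 60 minutes the first time, since this step matters most. Refix for 20 minutes and wash.
- Prehybridise for three hours at 65 to 70°C in 50% formamide, 5× SSC, 0.1% Tween-20, 50 µg/mL heparin and 500 µg/mL tRNA, at pH 6. Hybridise overnight with about 0.5 ng/µL probe. Handle formamide and fixative in the hood.
- At the same temperature, grade into 2× SSC, then wash twice for 30 minutes in 0.2× SSC. Grade into PBST at room temperature.
- Block for three hours in 2% sheep serum with 2 mg/mL BSA, then incubate overnight at 4°C in anti-DIG-AP at 1:5,000.
- Wash six times for 15 minutes. Equilibrate in 100 mM Tris pH 9.5, 100 mM NaCl, 50 mM magnesium chloride and 0.1% Tween-20, then develop in NBT/BCIP in the dark, checking every 20 minutes.
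- Stop with PBST washes, refix, clear in glycerol and image ventrally.

Include a sense control, because head cavities and cartilage can trap stain, and some two-day embryos, digested for about 20 minutes, as an easier test if they express your gene.

Surface-only staining suggests underdigestion, while crumbling heads mean too much. If the jaw stays blank across the series, switch to cryosections.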